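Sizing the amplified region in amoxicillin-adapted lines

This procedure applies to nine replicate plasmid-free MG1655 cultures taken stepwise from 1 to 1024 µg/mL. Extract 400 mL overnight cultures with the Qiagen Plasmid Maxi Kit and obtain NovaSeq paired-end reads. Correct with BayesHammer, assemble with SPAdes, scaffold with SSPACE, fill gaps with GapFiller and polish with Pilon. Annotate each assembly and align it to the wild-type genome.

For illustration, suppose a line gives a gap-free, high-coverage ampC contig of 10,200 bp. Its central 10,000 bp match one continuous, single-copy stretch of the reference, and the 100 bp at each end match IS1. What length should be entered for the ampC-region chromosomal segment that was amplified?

I first wonder what a plasmid kit does to a plasmid-free strain. Alkaline lysis and neutralisation precipitate most chromosomal DNA, but sheared fragments carry through and bind the column, and any circles excised from a tandem array would be enriched. That could distort coverage as a measure of copy number, and it leaves open whether the copies are chromosomal or circular. It wouldn't manufacture a continuous 10 kb ampC segment with IS1 at both ends.

Next I consider the short reads. IS1 is about 768 bp and occurs several times in MG1655, so ordinary read pairs won't span it, and SPAdes will collapse repeated copies and stop just inside the element. The 100 bp ends look like exactly those stubs. This hides the array's total length and arrangement, but the interior is single-copy in the reference and assembles unambiguously. Scaffolding and gap filling could make a false join, yet the continuous reference match argues against one, and polishing changes only a few bases.

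Could IS1 have landed inside a larger amplified region and split it? Then the neighbouring reference sequence would also have high coverage, which is easy to see in the same reads. Nothing given suggests that, and IS1 at both ends fits the usual route of amplification by recombination between flanking copies.

I'd enter 10,000 bp for the amplified chromosomal segment, noting that it is IS1-bounded and excluding the two 100 bp stubs. A repeat unit containing one complete IS1 would be roughly 10.8 kb, but that is a separate, inferred quantity.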